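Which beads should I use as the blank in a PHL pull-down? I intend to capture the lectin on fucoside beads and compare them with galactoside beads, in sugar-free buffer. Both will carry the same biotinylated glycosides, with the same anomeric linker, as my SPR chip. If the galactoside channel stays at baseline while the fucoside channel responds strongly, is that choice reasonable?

Yes. A blank channel misleads when you extend it to the free sugar. PHL does bind dissolved galactose, about as well as fucose, so a soluble control would call for a direct solution measurement such as calorimetry.

Your galactose stays tethered, through the very linker used on the chip. SPR is the right test of whether the lectin recognises a glycoside presented that way, and the fucoside response shows that your protein is active. Load both sets of beads equally, wash them identically, and use the galactoside beads as your blank.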